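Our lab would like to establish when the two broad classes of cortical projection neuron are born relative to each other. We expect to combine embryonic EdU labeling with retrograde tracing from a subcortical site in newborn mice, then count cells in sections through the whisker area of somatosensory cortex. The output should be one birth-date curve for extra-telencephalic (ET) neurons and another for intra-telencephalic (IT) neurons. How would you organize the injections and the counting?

The usual approach is to trace ET neurons and call everything else IT, and its flaw is that missing label does not establish identity. Small capsule or peduncle injections miss essentially the whole E12.5 cohort, and so does callosal tracing. Those cells may be non-IT layer 6 neurons, so counting them as IT could give IT a false lead. They could instead be IT or local neurons that never cross the midline, so counting them as ET could inflate ET's lead.

Build both curves from cells that actually contain tracer. Filling the callosum is a practical way to get the IT label, without having been shown to beat exclusion for accuracy.

First, give each pregnant female a single 50 mg/kg dose of EdU intraperitoneally. Stagger litters from E12.5 through at least E14.5, with the morning of the plug as E0.5.

Second, inject the callosum on postnatal day 5 (P5) with 0.5% fluorescent cholera toxin B subunit. Go 0.5 mm lateral, at both 1.0 and 1.4 mm behind bregma, distributing 460 nl per site between 1.05 and 1.35 mm deep at up to 9.2 nl per second. Pilot brains taken two hours later should show tracer confined to the tract. Keep to this early age, when you can expect label in about 30% of layer 6 neurons, against about 10% with injection at maturity.

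Third, deliver 27.6 nl of another color to the capsule or peduncle of the other hemisphere, which is the one you will analyze.

Fourth, examine the tissue at P10. Keep brains with callosal label in most upper-layer and layer 5A neurons and around 30% of layers 5B and 6. Double labeling should be almost absent.

Fifth, take traced EdU-positive neurons per section for each date and divide by the total across dates, separately for each tracer and layer.

These expectations come mainly from C57BL/6J barrel field, so check them if your strain differs. Read the birth order from the two traced curves, and show untraced neurons beside them as unclassified.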